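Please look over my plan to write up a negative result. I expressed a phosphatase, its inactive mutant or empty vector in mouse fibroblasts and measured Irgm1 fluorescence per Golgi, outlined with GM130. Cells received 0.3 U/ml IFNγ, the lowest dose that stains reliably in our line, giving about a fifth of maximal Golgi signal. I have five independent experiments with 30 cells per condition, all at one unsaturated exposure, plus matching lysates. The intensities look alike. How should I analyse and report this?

Your design supports the ordinary comparison, so go ahead. Negative results in recruitment assays become doubtful when cytokine drives the target so high that a regulator may be overwhelmed, or when yes-or-no scoring conceals a thinner coat. Your cells sit at a fifth of maximal loading, near the bottom of the response, and you recorded brightness. A reduction had room to show, and you need no further dose series to report this result.

1. Apply the same GM130 outlining rule to every image, without consulting the Irgm1 channel. Retain Golgi regions with faint Irgm1 staining.
2. Subtract local background from each region's mean intensity. Average the 30 cells to get one value per construct per experiment.
3. Blot your lysates to confirm that Irgm1 abundance is comparable across groups and that both phosphatase constructs were expressed at similar levels.
4. Within each experiment, calculate 1 − (active phosphatase mean / inactive mutant mean). Repeat with empty vector as the denominator. Positive values indicate less loading, and negative values indicate more.
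5. Average the five values for each comparison. The 95% confidence interval is that average ± 2.78 × SD/√5. Your sample size is five, because cells processed together are not independent replicates.
6. Plot the individual cell values with experiment means overlaid, so readers can see any dim subpopulation. Add the positive fraction if your field expects it.
7. Compare the interval with the smallest change you would consider biologically important. If it excludes that change, your negative is informative. If it is too wide, add independent experiments under the same conditions.

Assuming the interval is tight around zero, write that the phosphatase did not detectably alter Golgi loading of Irgm1 under near-threshold induction in these fibroblasts, and state the bounds. Whether it dephosphorylates Irgm1 is a separate question that would need a direct assay.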